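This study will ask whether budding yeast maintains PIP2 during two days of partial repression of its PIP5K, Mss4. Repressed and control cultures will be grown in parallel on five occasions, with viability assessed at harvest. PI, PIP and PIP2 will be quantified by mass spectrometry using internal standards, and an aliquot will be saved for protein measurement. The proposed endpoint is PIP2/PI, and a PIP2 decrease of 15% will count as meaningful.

PI stability will be assessed before any ratio is interpreted. PI from matched harvests will be corrected only against its internal standard, and the repressed-to-control fold change will be estimated with a 95% confidence interval. PI will qualify as the denominator only if no shift within that interval would change the conclusion about PIP2.

This step is needed because a 15% reduction in PI per cell would erase the target effect and raise PIP/PI by about 18% with no change in PIP. In human MCF10A cells, combined PIP5Kα/γ knockdown lowers measured PI without a significant viability cost. We treat a similar response in yeast as a possibility, so good viability will not waive the check.

If PI qualifies, PIP2/PI will remain the endpoint, and maintained PIP2 will be considered consistent with compensation. If it does not, protein normalization will be adopted only if precise enough to resolve a 15% decrease.

Should both fail, the outcome will be reported as undetermined. We will then pursue acute inhibition, first verifying that candidate compounds act on Mss4, and run a short dose series against vehicle with a repeat PI assessment and a second compound.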